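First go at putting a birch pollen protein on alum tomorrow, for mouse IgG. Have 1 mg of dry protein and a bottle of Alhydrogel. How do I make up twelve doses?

I'd use 10 µg of protein and 100 µg of aluminum in 100 µL per mouse, given subcutaneously if that matches your animal protocol. Make fifteen doses to cover syringe losses. I'm assuming 2% Alhydrogel, which is about 10 mg/mL aluminum, so check the label.

Spin the vial briefly and dissolve the protein to 1 mg/mL, following the supplier's instructions or otherwise using 1 mL of sterile, endotoxin-free water. Keep 150 µL and freeze the rest in single-use aliquots at minus 80 °C for boosts and ELISA coating.

Shake the Alhydrogel well. In a sterile tube, combine 150 µL of gel with 1,200 µL of sterile 0.9% saline, then add the 150 µL of protein while mixing. Rotate the resulting 1.5 mL gently for 30 to 60 minutes at room temperature. Stick with saline as the diluent: phosphate in PBS competes for the gel and can reduce binding, while water or low-salt buffer may weaken the response to some antigens even when they bind well. For intramuscular dosing, cut the saline to 450 µL and give 50 µL, split between the hind legs.

If your protein is Bet v 1, it is acidic and should bind reasonably well near neutral pH. To check, make a small extra batch, spin at about 10,000 g for five minutes and assay the supernatant by micro BCA against the same protein dilution without gel. About 70% bound or more is usually fine. If it's much lower, check whether the protein was dried from phosphate buffer, and either desalt it or double the gel at the expense of saline.

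Make the mixture on the day and never freeze it or the stock gel, since freezing causes irreversible clumping. It settles quickly, so resuspend before drawing each dose and inject promptly through a 25 to 27 gauge needle. Take a pre-bleed first. A usual schedule is a boost on day 14 or 21, with a bleed two weeks later, and you should expect mostly IgG1.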